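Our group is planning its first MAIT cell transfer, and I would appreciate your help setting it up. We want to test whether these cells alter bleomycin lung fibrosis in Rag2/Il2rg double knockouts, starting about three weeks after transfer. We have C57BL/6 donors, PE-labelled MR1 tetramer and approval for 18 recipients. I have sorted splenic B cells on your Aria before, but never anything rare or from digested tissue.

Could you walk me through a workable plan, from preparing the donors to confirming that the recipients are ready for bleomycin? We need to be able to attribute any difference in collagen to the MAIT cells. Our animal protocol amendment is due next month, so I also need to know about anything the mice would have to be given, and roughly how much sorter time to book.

I'd expand MAIT cells in the donors, sort them from lung, and compare nine recipients with nine vehicle controls, all given bleomycin. The main threat is contaminating conventional T cells, which expand enormously in these hosts, even after a 99% pure sort, and could alter fibrosis themselves.

- Naive lungs yield only a few thousand MAITs. Boost donors intranasally with 5-OP-RU plus a TLR agonist such as CpG, followed by repeat ligand doses, and harvest around day seven. Budget roughly ten donors, after piloting the yield in two.
- Digest perfused, minced lungs in collagenase and DNase for 45 to 60 minutes at 37°C, then enrich on Percoll.
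- Sort live CD45+, CD19-negative, TCRβ+, MR1/5-OP-RU tetramer+ cells into serum-rich medium, gating against a 6-FP control. Book about four hours, adjusting after the pilot, and check purity and the CD4/CD8 split.
- Inject 50,000 to 100,000 cells intravenously per mouse.
- Give 100 µg each of anti-CD4 (GK1.5) and anti-CD8 (53-6.7) intraperitoneally on days 2 and 6 to remove contaminants, then stop. Although many MAITs express CD4 or CD8, the graft still expands after this brief course, with its subsets in roughly normal proportions. Treat controls identically.
- Bleed at about day 18 to look for tetramer-negative T cells. Blood reflects lung engraftment poorly, so check MAIT numbers and subsets in lungs from two recipients and two controls before bleomycin, leaving seven per group.

Match sex and age, mix treatments within cages, and measure hydroxyproline and blinded histology 21 days after bleomycin. Keep one lobe for flow, with contamination limits set beforehand. Seven per group will detect only large effects.

The amendment should cover the donors and their boosting agents, cell transfer, both antibodies, bleeding, anaesthesia, bleomycin, supportive care and weight loss endpoints. Bleomycin is commonly given at 1 to 2 U/kg intratracheally, but request extra mice for a dose pilot in this strain. I'd also request saline groups with and without MAITs, to show whether the graft changes collagen without injury.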